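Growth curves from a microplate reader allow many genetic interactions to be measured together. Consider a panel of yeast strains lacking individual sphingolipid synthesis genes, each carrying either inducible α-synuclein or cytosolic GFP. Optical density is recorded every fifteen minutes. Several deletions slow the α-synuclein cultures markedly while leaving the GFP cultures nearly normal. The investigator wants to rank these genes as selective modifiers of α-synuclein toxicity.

The ranking needs another set of wells, containing GFP anchored to the plasma membrane. Cells with disrupted sphingolipid synthesis can mishandle membrane-targeted proteins generally, so this normally harmless protein can collect in puncta and slow growth. Cytosolic GFP escapes the problem and therefore makes α-synuclein look more exceptional than it is.

Append the final nine residues of Ras2 or Ste18 to GFP, keeping the vector and promoter unchanged. In wild type, confirm surface localization, normal growth and abundance comparable to α-synuclein. Then introduce it into every deletion strain.

For each construct, calculate R = growth in the mutant / growth in wild type, using one measure throughout, such as area under the curve. Rank genes by how far R for α-synuclein falls below R for anchored GFP. Equally reduced ratios indicate a general handling defect, and only an additional loss is a candidate for selectivity.

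The shared effect can be slight or can account for an entire hit. Its size is known mainly from qualitative spot assays, so measure it in each strain under your liquid culture conditions.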